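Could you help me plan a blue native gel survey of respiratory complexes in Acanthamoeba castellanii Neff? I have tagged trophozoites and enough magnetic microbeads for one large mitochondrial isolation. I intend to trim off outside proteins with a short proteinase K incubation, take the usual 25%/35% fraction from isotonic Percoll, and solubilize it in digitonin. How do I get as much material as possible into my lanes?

Step gradients sort organelles by density, and your digestion changes where they stop. Proteinase K-treated, bead-purified Acanthamoeba mitochondria settle mainly at 35%/50%, so your usual fraction would leave the main band in the tube.

Put 2 mL of 50% Percoll beneath 2 mL of 35% and 4 mL of 25%, all containing 0.28 M sucrose. After spinning, identify the main band before disturbing any layer. Its mitochondria have two intact-looking membranes by electron microscopy, though that doesn't demonstrate respiratory activity. Take about 2 mL from the lower interface for your gels.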